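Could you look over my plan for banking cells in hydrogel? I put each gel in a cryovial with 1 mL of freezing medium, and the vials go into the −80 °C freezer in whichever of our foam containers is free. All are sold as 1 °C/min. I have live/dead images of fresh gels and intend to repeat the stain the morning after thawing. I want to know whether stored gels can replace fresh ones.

First log the temperature inside a medium-filled dummy vial in each loaded container, because identically rated models can differ about threefold in cooling time. Over about four runs, look for roughly 30 minutes between −10 and −40 °C. If cooling is much faster, add insulation and remeasure.

Your morning stain could pass injured cells that later secrete less, stop dividing or die. Compare pilot gels with unfrozen batchmates at 24 and 96 hours for secretion, total cells and dead fraction. Evidence that cooling rate causes this damage is limited, so let that pilot decide.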